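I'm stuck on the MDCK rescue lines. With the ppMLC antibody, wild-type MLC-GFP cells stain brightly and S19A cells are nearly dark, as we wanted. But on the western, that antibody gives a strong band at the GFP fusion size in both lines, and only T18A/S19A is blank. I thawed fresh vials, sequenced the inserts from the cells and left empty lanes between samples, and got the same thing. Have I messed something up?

I doubt you've messed anything up. Most likely, the antibody is recognizing S19A phosphorylated only at T18, which Rho-kinase can modify without S19. Cell Signaling #3674 does this on westerns while barely staining S19A cells, though other antibodies may differ. Your checks make a mix-up or spillover very unlikely, and the blank double mutant fits, provided it expresses comparably.

The two assays may disagree because a western presents concentrated, denatured protein, so a partial epitope can bind well there yet poorly in fixed cells. S19A may also be more diffuse in cells, and a saturated blot can make unequal bands look alike.

I'd do the following with your next lysates:

- Run a Phos-tag gel and probe parallel blots for GFP and ppMLC. With GFP, wild type should give up to three species, S19A two and the double mutant one, although other sites can add bands. The ppMLC signal in S19A should line up with singly phosphorylated wild-type MLC-GFP. Harvest in TCA to preserve phosphorylation, and wash the gel in EDTA before transfer.
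- Run twofold dilutions of wild type and S19A, with about fivefold less primary and short exposures. Probe all three lines for GFP too, since higher S19A expression could disguise weaker binding.
- Treat S19A lysate with lambda phosphatase for 30 minutes at 30 °C, with manganese and no phosphatase inhibitors, alongside a control containing inhibitors. If the band disappears while GFP remains, it is phospho-dependent, which points to pT18. If it stays while endogenous ppMLC near 20 kDa disappears, the antibody is binding unphosphorylated fusion protein, and I'd switch antibodies.

If it is still ambiguous, preincubate the antibody with pT18, pS19, diphospho or unphosphorylated peptide. Competition by pT18 but not the unphosphorylated peptide supports this explanation.

You can keep going with these lines. Use T18A/S19A as the western negative control, and keep the staining, but don't read dark S19A cells as lacking T18 phosphorylation or their western band as diphosphorylation. Avoid calling S19A nonphosphorylatable, and use the double mutant for loss of function, because T18 phosphorylation alone can activate myosin enough to give you a partial or even full rescue.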